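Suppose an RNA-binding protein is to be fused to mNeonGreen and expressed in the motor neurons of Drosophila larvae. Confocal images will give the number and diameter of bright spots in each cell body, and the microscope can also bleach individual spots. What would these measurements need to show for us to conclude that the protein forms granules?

A bright spot arises wherever fluorescent tag is concentrated. The protein may have carried the tag there, or the tag may have collected of its own accord. Both routes can produce the same picture, so counts alone cannot separate them.

The second route is real in C. elegans neurons, where unfused mNeonGreen forms foci slightly under a micrometre across in some cell bodies, despite being monomeric in vitro. Unfused monomeric EYFP (mEYFP) stays diffuse there even when overexpressed. This contrast isn't established for flies or for fusions, so it must be tested here.

The worm foci weaken but persist at single copy, so lowering expression cannot exclude them. They need no partner, so swapping termini cannot be relied on either. The useful steps follow from separating tag and protein.

1. Remove the protein. Image mNeonGreen alone with the same promoter, expression level, neurons and larval age. Survey many cells, since a few could all lack foci. Similar spots cast suspicion on the granules without proving them false.

2. Compare mobility. Overexpressed mNeonGreen foci in worms recover only about 30% within 45 seconds of bleaching. Spots that recover readily are unlike them. Poor recovery decides nothing, since vesicles and genuine stable structures also recover poorly.

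3. Replace the tag, which is the step that matters most. Even if the control is diffuse, rebuild the fusion with mEYFP at similar expression. Verify A206K, and check mEYFP alone in the larvae. Spots that persist do not depend on mNeonGreen. If mEYFP is unsuitable, try another monomeric GFP derivative, also checked alone. Avoid mCherry, which aggregates in vivo.

4. Remove the tag. Acid quenches EYFP, so spots that vanish could be either artefacts or genuine acidic compartments. Antibody staining of the untagged protein distinguishes these.

Accept the spots as granule candidates once step 3 or step 4 reproduces them. Until then, report them as possible tag artefacts.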